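Thin tubules, drawn out along microtubules, can empty a cell's Golgi apparatus even when its protein sorting machinery is broken. Cells without the sorting factor AP-1 consequently export fluorescent cargo at about the usual speed. The delay appears when a drug dismantles the microtubules.

Bacteria deprived of their receptor for transferrin, an iron-binding protein, can likewise thrive with it as their iron source. They probably absorb iron that it sheds, and adding more chelator to trap free iron exposes their handicap. In either system, a broken part passes inspection until the way around it is shut.

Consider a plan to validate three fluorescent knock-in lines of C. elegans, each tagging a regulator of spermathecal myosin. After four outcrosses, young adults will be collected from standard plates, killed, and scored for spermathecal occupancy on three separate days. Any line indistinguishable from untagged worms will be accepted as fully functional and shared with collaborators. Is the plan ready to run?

Acceptance here depends on a task being completed, with possible detours left open. Under those conditions, success may be credited to a component that contributed little. The tagged regulator stands where AP-1 and the receptor stood, and embryo exit replaces export or growth. The detour may be pressure from locomotion. A harmful tag could therefore be certified as neutral.

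The grounds for suspicion are narrow but relevant: for one gene, knockdown leaves occupancy normal in crawling worms while most transits fail in immobilized ones. Assistance from movement has not been tested directly.

The plan needs an imaging stage, although no drug is required to close this detour. Let raised occupancy flag a faulty line, and restrain live adults from the others on 5% agarose with 0.05 µm polystyrene beads. Film ten first ovulations per line, until exit or for 30 minutes. Untagged worms mounted identically should almost always succeed, and if they do not, correct the mounting first. Compare failures by Fisher's exact test, compare transit times, and accept only lines that pass both assays.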